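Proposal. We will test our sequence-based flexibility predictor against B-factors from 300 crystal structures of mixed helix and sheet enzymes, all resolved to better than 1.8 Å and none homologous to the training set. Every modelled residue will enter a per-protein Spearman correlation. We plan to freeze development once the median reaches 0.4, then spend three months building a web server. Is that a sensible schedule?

Review. Leakage from training would be the usual objection, but excluding homologues answers it.

My concern is that the milestone rests on a correlation across items that fall into a few easily guessed classes. When those classes differ in their average value, a method scores well just by sorting them, even if it ranks nothing correctly within any class. Here the classes are helix, strand and loop. Against NMR ensembles, recognising them can account for all of a predictor's apparent skill. Loops tend to have high B-factors too, so I suspect that you could reach 0.4 and spend three months packaging a loop detector.

Make the freeze conditional on beating a secondary structure rule. Run PSIPRED on each sequence and assign helix = 1, strand = 2 and coil = 3, checking the other five orders on training proteins because your target is crystallographic. Score the rule like your model, averaging tied ranks. Require a positive median per-protein difference, supported by a Wilcoxon signed-rank test. Also allow time to score a structure-based simulator such as CABSflex as a practical upper reference. About 0.7 is realistic for small-protein NMR ensembles, but obtain your own figure before booking the server work.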